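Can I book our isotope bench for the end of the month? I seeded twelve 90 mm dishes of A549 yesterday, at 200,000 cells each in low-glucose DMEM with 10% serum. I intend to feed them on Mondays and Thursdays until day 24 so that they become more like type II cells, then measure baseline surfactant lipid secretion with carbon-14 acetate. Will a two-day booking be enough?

Two days is enough, but book this week. Label in serum-free medium on day 5 and harvest on day 7, around when secretion per unit protein peaks. Phosphatidylglycerol synthesis falls with culture age and will be almost gone by day 24. Your old dishes may seem mature, with arrested growth, stored lipid and plenty of surfactant protein A, but their metabolism will be failing and many cells will be dying despite feeding. The exact peak is uncertain, so compare days 4, 7 and 10 if you can spare dishes.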